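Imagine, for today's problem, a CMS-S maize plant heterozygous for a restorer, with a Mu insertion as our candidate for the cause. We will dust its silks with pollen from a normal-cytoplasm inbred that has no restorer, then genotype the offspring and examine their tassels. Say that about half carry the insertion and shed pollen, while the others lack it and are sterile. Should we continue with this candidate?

You may recall that a missing insertion needs investigating when the plant is fertile and was sired by restored pollen. There, discarding the candidate over one absence can cost you the gene, so we retest and check allelism. But look at the direction of this cross. Our carrier is the mother, and eggs function with or without a restorer. Half the offspring should lack it, and those should be sterile, just as they are. This is ordinary segregation, with no exception to explain. We continue, and confirm the gene with independent alleles.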